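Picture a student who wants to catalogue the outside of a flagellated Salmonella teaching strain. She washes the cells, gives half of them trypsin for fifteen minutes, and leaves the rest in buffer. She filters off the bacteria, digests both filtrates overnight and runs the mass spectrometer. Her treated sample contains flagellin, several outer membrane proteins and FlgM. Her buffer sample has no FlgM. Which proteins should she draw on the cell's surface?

You may want to draw FlgM there, reasoning that anything secreted would show up in both tubes. But FlgM is a soluble exported regulator, and her result is the one to expect. Briefly incubated, washed cells may yield almost none until protease alters its release or recovery. Digesting the control overnight doesn't equalise that.

Have her label proteins as anchored, secreted or cytoplasmic first, and compare tubes second. FlgM goes down as secreted, with protease-dependent recovery. The evidence is modest and the mechanism unknown, so she should repeat the experiment and check whether FlgM follows ribosomal markers of lysis.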